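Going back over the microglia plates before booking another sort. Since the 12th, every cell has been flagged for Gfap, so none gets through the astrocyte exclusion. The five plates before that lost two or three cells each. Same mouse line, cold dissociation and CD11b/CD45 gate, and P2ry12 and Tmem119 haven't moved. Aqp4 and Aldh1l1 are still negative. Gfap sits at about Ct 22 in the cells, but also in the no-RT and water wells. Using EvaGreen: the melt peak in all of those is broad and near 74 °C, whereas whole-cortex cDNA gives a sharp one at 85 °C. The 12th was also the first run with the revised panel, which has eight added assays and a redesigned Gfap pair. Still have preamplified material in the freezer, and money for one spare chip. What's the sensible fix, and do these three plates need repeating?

This is almost certainly primer dimer from the revised panel, and the three plates shouldn't need re-sorting. The signal is in water, and it melts at 74 °C rather than the real product's 85 °C, which rules against astrocyte material or amplicon contamination. The likeliest source is the new Gfap pair itself, followed by an interaction with one of the eight added assays during preamplification.

First I'll rescore the existing data, counting Gfap as positive only where there is an 85 °C peak. Dimer could mask weak real signal, but negative Aqp4 and Aldh1l1 support keeping these cells. I'll apply the same rule to all eight plates, record the change and check the other assays' melts and blanks, especially the new ones.

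For future plates, I'll go back to the old Gfap pair. A quick ordinary qPCR with both pairs on plain water, the preamplified blank and cortex cDNA should locate the problem. Dimer in plain water implicates the new pair alone, while dimer only in the preamplified blank points to the pool. Before booking, I'll remake the pool and confirm that a freshly preamplified blank is clean, dropping added assays in groups if it isn't.

The spare chip can stay spare. The frozen material was preamplified with the new pair, so it may carry the dimer and lack the old pair's amplicon. Any ambiguous cells can simply be excluded.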